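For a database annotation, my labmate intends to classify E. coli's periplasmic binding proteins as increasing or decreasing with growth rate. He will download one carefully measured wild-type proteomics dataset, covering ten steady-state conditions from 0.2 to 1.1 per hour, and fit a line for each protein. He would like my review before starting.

Most people would start as he does, reading signs from the best available dataset. However, those signs are inconsistent across datasets for roughly a third to a half of genes, so one good source is insufficient.

He should add independent sources spanning many conditions, regress ln(copy fraction) on growth rate in each separately, and compare. Conflicting entries should display every slope, with any consensus identified as their weighted average. I recommend assigning a direction where the sources concur, and entering "unconfirmed" wherever only one supports it.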